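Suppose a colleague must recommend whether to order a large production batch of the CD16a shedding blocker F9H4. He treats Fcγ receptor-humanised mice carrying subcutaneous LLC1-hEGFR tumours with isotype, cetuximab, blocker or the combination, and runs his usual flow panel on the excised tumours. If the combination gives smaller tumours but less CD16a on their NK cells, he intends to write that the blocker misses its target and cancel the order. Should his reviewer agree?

The reviewer should not agree. In this model, the combination lowers tumour NK CD16a and inhibits growth, while F9H4 prevents cetuximab-induced loss on blood NK cells. The reason for the tumour fall is unresolved, so it cannot establish that the target was missed. He needs blood alongside tumours from all four groups, stained with a non-competing CD16 clone. He should confirm that cetuximab lowers the CD16a-positive NK percentage against isotype, then test whether F9H4 prevents this. Rescue would show systemic activity, though not prove blocked cleavage. The purchasing decision should wait for that comparison.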